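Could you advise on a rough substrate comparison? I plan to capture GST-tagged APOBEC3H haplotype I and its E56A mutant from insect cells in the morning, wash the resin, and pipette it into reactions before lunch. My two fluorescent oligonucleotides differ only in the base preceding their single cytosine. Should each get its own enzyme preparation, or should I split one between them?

Unequal numbers of target sites would ordinarily be a concern, but each substrate has just one. Purifying a delicate enzyme before testing it also raises the possibility that handling will erase the activity. This fusion can indeed become undetectable after elution from glutathione resin, for unknown reasons, which would leave both substrates looking untouched. That loss requires release from the beads, however, and your resin goes straight into the reactions while fresh.

So split one preparation, as you would for any comparison of substrates. Dispense equal volumes of well-mixed slurry, add each oligonucleotide to 100 nM, and compare the fractions deaminated to get your approximate preference.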